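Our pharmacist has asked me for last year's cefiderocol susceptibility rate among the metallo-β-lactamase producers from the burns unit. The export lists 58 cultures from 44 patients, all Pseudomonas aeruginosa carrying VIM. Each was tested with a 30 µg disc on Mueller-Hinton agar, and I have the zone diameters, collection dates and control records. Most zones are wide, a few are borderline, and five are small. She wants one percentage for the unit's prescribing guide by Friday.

Every one of these isolates is Pseudomonas, and that decides how I treat the small zones. Cefiderocol discs mislead in metallo-β-lactamase-producing Enterobacterales, especially Klebsiella pneumoniae with NDM. In those organisms, even zones below the area of technical uncertainty (ATU) can be falsely resistant, probably in part because MICs lie near the breakpoint and drug uptake depends on the iron in the medium. With Klebsiella on this list, I would confirm every resistant or uncertain zone by iron-depleted broth microdilution before counting it.

That problem appears largely absent in VIM-producing Pseudomonas, so I will follow our ordinary procedure.

1. I will check that the control strain was in range for each run, and that plates were inoculated from a 0.5 McFarland suspension and incubated in air at 35 ± 1°C for 18 ± 2 hours. Any isolate from a failed run gets repeated.
2. I will keep the first isolate from each patient, which leaves 44, so that people who were cultured often do not dominate the figure.
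3. I will interpret the zones against the Pseudomonas entry in the current EUCAST table. Clearly susceptible zones count as susceptible, and clearly resistant zones count as resistant.
4. I will resolve any zone within the ATU as we always do, by obtaining an MIC in iron-depleted broth.
5. I will divide the number of susceptible isolates by 44 and multiply by 100, giving the counts, test method and breakpoint version alongside.

The published evidence on disc performance covers few disc and agar combinations, and if I ever doubted ours, I could run local isolates by both methods. Nothing in this export calls for that now. The small zones stand as resistant, and the pharmacist can have her percentage once any borderline results are settled.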